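A faint test-strip line seems to call for more detector antibody. But if detection and capture use the same antibody, adding more can weaken the line, probably because detector covers the sites that capture needs.

Likewise, anchoring more pathway enzymes on yeast fat droplets can give less product than anchoring the best one alone, probably because they crowd a finite surface. In both cases, occupants apparently exclude one another.

Exercise.

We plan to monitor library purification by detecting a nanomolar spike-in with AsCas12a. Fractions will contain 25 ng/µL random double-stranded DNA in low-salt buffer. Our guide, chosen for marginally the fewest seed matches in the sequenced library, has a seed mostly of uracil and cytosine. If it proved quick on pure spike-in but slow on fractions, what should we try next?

Solution. Loaded enzyme corresponds to the capture sites or droplet surface, and library sites with a PAM and matching seed are the unwanted occupants. Their delay would make recovery look poor. We can't omit the library as we could an extra anchor, so we should change the guide.

Another search for fewer matches is insufficient. Even equally frequent decoys cause severalfold different slowdowns, perhaps partly because some hold the enzyme longer. Pyrimidine-rich seeds, particularly uracil-rich ones, tend to suffer most, and purine-rich, low-GC seeds least. Pick candidates with at least five purines in the first eight spacer bases, then favour low GC. Compare triplicate, blank-subtracted half-times using a known amount of spike-in, with and without library, and keep the fastest with library.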